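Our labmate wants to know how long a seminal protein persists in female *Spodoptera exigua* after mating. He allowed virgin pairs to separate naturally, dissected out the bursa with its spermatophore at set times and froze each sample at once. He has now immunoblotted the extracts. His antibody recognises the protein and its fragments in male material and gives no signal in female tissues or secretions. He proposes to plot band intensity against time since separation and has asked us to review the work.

A spermatophore recovered from a female has formed among her secretions, so it can carry proteins and enzymes from both partners. That matters when the aim is to list male contributions or to ask whether cleavage needs the female. In those cases, one removes her five minutes into copulation and collects the spermatophore that the male completes on his own.

Here, however, the question is how long the protein lasts inside her. Her secretions are part of the process being measured, and the antibody does not mistake them for the target. Natural mating followed by dissection is correct, and he should carry on as follows.

1. Pair virgins during the dark period and record when coupling starts and ends. Remove the male afterwards so that a second mating cannot add fresh protein.
2. Assign several females to each sampling time, including immediately after separation. Sample closely during the first hour and then over several more hours, since cleavage can be much quicker than disappearance.
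3. Dissect the bursa with its contents in the same way each time, keeping the delay before snap-freezing short and constant.
4. Extract in a fixed volume containing protease inhibitors, so that breakdown in the tube is not counted as breakdown in the moth.
5. Load an equal fraction of each extract. Include virgin male accessory glands to mark the size before transfer and a virgin bursa as the negative control.
6. Measure the full-length band and fragments separately, within the linear range of detection, using a shared reference sample to compare blots.
7. Plot each female's values against time, and report when the signal falls below detection.

The resulting curve will describe persistence in mated females. It will not identify which partner supplies the proteases, but his question does not depend on that. He can make the plot from the samples he already has.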